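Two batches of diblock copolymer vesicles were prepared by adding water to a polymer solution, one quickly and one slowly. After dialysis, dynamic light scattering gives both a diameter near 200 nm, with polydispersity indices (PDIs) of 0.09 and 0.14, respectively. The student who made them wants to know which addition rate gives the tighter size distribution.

Each particle contributes an exponential decay weighted by its brightness. With mean decay rate Γ and delay t, their normalized sum g obeys ln g ≈ −Γt + PDI(Γt)²/2. At Γt = 1, these batches differ by just 0.025. Bright aggregates can supply that difference, while dim spheres barely contribute. Hence 0.09 proves neither narrowness nor superiority, and √PDI is unreliable.

In small-angle X-ray scattering, shells of radius R give minima near q = nπ/R, which varying radii blur. Therefore, fit a vesicle model, allowing for instrumental smearing, and rank by radius standard deviation over mean. Check both batches by transmission electron microscopy for overlooked spheres.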